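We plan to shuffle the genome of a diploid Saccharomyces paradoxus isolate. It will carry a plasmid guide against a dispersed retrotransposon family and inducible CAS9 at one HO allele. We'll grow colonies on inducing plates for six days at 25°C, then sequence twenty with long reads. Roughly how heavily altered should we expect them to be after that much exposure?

Your cells must grow for six days while carrying something that can kill them, and that they can lose. Any that shed such a burden gain an enormous advantage. Yeast forced to live on two overlapping halves of an essential gene show how quickly this works: the whole protein can reappear after one night without selection, probably because cells that rebuild the gene outgrow the rest.

Your equivalent is loss of the lone CAS9 copy, so a forecast based on six days of cutting is likely to be too high. But don't assume untouched genomes either. In diploid S. cerevisiae, most survivors of continuous induction lack CAS9, yet average about three alterations, aneuploidy aside, probably because the cutting itself removes the gene. A pulse of two to four hours yields about as many, with over 75% survival instead of roughly 0.1%.

I suspect a similar plateau in your species, but the evidence is narrow and the number may differ. Run a three-hour pulse beside your six-day plates, and measure survival in both. Remove the guide plasmid, genotype CAS9, and sequence clones from each, including those that have lost it. If the counts are similar, adopt the pulse.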